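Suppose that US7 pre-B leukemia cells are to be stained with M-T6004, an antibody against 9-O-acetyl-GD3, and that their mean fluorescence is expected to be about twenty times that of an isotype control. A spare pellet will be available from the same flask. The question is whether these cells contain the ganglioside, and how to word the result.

Fluorescence records bound antibody, whatever holds it. Assuming that contributions add linearly,

F = B + L + P,

where F is the measured signal, B is background, L is binding to ganglioside and P is binding to protein. Assuming also that the isotype control estimates B, subtraction leaves L + P.

Equating this remainder with ganglioside requires P = 0. Yet M-T6004 detects numerous proteins on US7 blots, including nucleolin near 100 kDa, probably through O-acetylated sugars resembling the lipid's. Blotted proteins are denatured, so this does not prove that P is positive on intact cells. It does leave us without grounds for setting it to zero.

One sum cannot determine two unknowns. Even a twentyfold signal therefore fails to prove that L exceeds zero.

We need a measurement that excludes protein. Extract lipids from the spare pellet, avoiding alkali to preserve O-acetyl groups, and try thin-layer immuno-overlay or mass spectrometry. Detection establishes presence, but does not give the fraction L/(L + P).

Thus we report the fluorescence as M-T6004 reactivity, and declare the ganglioside present only upon finding it in the extract.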